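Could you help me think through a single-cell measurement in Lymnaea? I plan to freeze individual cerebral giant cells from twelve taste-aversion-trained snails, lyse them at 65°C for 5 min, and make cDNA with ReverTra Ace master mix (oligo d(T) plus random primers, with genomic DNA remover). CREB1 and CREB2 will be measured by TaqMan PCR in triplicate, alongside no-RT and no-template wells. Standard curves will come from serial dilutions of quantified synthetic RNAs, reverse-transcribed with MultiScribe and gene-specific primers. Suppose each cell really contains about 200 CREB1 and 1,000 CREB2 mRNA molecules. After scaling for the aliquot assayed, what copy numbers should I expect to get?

Your standards and your cells go through different reverse transcriptions. The standards get MultiScribe and gene-specific primers on clean RNA, while the cells get ReverTra Ace and mixed primers in lysate. A standard curve corrects for incomplete conversion to cDNA only if the samples convert equally well, and yields can differ severalfold with enzyme, priming and transcript.

You therefore can't count on getting 200 and 1,000. Each result will be the true number multiplied by the yield in the cell reaction divided by the yield in the standard reaction. For illustration, yields of 20% and 60% would give about 67 CREB1 and 330 CREB2 copies. An underestimate seems more likely, given the crude lysate and less targeted priming, but an overestimate is possible. The factor may also differ between the two transcripts, so even the 1:5 ratio could shift.

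Your triplicates could agree closely and your no-RT and no-template wells could be clean despite this error, because none of them measures conversion. Comparing the same gene among identically processed cells should still be valid.

For absolute numbers, put the synthetic RNAs through the same heating, DNA removal and ReverTra Ace reaction as the cells, ideally as full-length polyadenylated transcripts in carrier RNA. Also spike known amounts into split cell lysate to check recovery. Otherwise, report the values as standard-equivalent copies rather than molecules per cell.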